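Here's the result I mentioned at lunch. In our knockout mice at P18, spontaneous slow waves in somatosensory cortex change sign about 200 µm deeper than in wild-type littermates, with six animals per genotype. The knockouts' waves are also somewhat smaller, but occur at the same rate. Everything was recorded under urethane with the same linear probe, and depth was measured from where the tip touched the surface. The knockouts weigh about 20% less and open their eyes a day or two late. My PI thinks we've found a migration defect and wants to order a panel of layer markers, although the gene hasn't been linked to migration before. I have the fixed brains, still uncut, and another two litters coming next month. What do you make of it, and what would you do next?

My bet is developmental delay. The knockouts are lighter and open their eyes late, and smaller waves with a deeper reversal are what immature cortex produces. In rats, the reversal rises as middle-layer synaptic currents strengthen, even after layer thickness is nearly adult, so a deep reversal needn't mean misplaced cells. The timing in mice needs checking. A depth error is next, since surface fluid or dimpling can shift your zero by that much. Migration comes third.

Cut a few brains per genotype now, blind, and use Nissl or DAPI to check cortical thickness, barrels and any probe tracks. Save alternate sections for Cux1 and Ctip2, and order the full panel only if the layers look wrong.

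With the new litters, record wild types at P15 to P16 and knockouts at P21 to P22, with DiI on the probe. If young wild types match your knockouts and older knockouts catch up, delay explains it.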